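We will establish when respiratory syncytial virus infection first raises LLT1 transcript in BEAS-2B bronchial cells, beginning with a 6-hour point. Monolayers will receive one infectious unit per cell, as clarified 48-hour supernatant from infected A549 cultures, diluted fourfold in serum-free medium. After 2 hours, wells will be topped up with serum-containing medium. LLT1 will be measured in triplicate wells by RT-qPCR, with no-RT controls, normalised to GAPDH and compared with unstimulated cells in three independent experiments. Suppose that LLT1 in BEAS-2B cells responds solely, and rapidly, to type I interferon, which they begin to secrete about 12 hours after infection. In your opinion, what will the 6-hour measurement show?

Let's follow a BEAS-2B cell from the moment the inoculum arrives. It meets virus, but also everything soluble that A549 cells released during 48 hours of infection. A549 cells respond to RSV by making interferon, including IFN-β, and clarification removes debris while leaving that protein behind. Within minutes our cell's interferon receptors are signalling, and within a few hours responsive transcripts are accumulating.

Could dilution save us? We would need to fall below roughly a few units per millilitre. RSV does restrain interferon production, but such a supernatant plausibly holds tens to hundreds of units per millilitre or more, and we dilute only fourfold. Topping up at 2 hours removes nothing, so exposure continues until harvest. Our unstimulated cells see none of this.

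So we should expect LLT1 to be raised already at 6 hours, driven by carried-over A549 interferon, about six hours before the BEAS-2B cells secrete their own. That would date the onset of the infection response too early. To time it properly, we should purify the virus through sucrose and compare it with a matched mock preparation. Virus-depleted supernatant should reproduce the early rise, and type I interferon receptor blockade should abolish it. With purified virus, we expect baseline LLT1 at 6 hours and a rise only after about 12 hours.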